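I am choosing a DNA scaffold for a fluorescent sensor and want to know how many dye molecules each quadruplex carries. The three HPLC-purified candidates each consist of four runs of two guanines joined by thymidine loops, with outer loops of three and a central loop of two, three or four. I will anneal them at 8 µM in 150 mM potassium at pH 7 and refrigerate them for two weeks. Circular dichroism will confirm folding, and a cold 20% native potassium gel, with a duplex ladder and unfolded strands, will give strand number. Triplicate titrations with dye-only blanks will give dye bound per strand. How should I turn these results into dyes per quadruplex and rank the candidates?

Dyes per quadruplex is dye bound per strand multiplied by strands per quadruplex, so mistaking a dimer for a monomer halves my answer however good the titrations are. Four guanine runs allow a strand to fold alone, but two tetrads make a marginal core, and two cold weeks in potassium give multistranded forms time to accumulate. The central loop could shift that balance differently in each candidate.

Truncated strands are unlikely after HPLC, and the blanks cover free dye fluorescence. Circular dichroism will show guanine stacking, but monomers and dimers can have similar spectra. Strand number therefore rests entirely on the gel, where mobility reflects shape and effective charge as well as size. A compact dimer could run near an unfolded strand, as could a monomer with floppy loops, and a duplex ladder calibrates neither. I cannot predict whether these sequences associate, but I could easily miss it if they did.

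Mixing two lengths of the same sequence would settle this more directly. Monomers give only the two parent bands, whereas a dimer adds one hybrid band and a tetramer up to three. The dye might itself promote association, so the count also needs to hold at the titration endpoint.

I will anneal each candidate 1:1 with a version carrying a six-thymidine tail, at 8 µM total with the same storage, and run it beside each version alone, with and without saturating dye. Where one folded species dominates and the tail preserves its band pattern, I will multiply saturating dye per strand by the strand count with dye present. I will rank on that product, treating differences within titration error as ties. Any candidate that remains a mixture gets only a per-strand average, since no single loading would describe it.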